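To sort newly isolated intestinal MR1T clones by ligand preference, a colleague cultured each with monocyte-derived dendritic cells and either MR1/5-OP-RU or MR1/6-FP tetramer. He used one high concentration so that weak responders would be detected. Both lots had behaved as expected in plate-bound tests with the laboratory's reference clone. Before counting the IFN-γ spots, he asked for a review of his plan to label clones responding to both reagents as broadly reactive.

Those labels could mistake an effect of dose and format for broad ligand recognition. Even a clone that ignores plate-bound MR1/6-FP can respond when dendritic cells receive a large amount. The cause is unresolved, and the evidence is limited to one clone. He should test each of his clones against matched dilutions of both tetramers, reaching well below 0.1 pM, with dendritic cells throughout and no-reagent cocultures as baseline. A 6-FP rise confined to the top doses calls for plate-bound, dendritic-cell-free and anti-MR1 versus isotype controls before he assigns any label.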